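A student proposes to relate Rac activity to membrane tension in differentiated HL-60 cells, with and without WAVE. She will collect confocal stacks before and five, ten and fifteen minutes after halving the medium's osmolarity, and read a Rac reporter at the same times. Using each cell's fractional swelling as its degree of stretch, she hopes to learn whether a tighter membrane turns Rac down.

Begin with what sets volume. For an ideal osmometer, V − b = (V₀ − b)C₀/C, where C is external osmolarity and b is the volume that takes no part in osmosis. Halving C doubles the remainder. Tension is absent from this relation.

Next, consider area. Doubling a sphere's volume enlarges its outline area by about 60%, whereas a bilayer stretches only a few percent. Fractional swelling therefore cannot equal bilayer stretch.

Finally, consider a membrane tube pulled from the cell. Its holding force obeys f² = 8π²κ(σ + γ), with κ the bending stiffness, σ the bilayer tension and γ the membrane–cortex adhesion energy per area. Force could stay level if unfolding held σ steady, or if γ fell as σ rose, though both accounts remain conjecture.

The outcome itself is established for WAVE-deficient cells. At 3–15 minutes in half-strength medium, volume is roughly doubled and force shows no detectable lasting increase, even though Rac signalling aligns with that of diluted wild type. Results are not uniform across laboratories, so she must measure f in both of her lines.

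1. Record baseline force and volume for each cell, so that it serves as its own reference.
2. Add one volume of deionized water with matching supplements, such as 0.2% BSA and 10 nM fMLP.
3. Remeasure those cells across minutes 3–15, verifying that they enlarge.
4. Run an isotonic sham to capture handling effects, and a known force-changing treatment to demonstrate sensitivity.
5. Compute D = mean force change with dilution − mean force change with sham, and its confidence interval.

When D is clearly positive, she can keep these conditions, controlling for dilution's other effects. When the positive control responds and the interval excludes a meaningful rise, she should try weaker medium and remeasure intact cells. In every other case, she should improve the force measurement before plotting Rac against tension.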